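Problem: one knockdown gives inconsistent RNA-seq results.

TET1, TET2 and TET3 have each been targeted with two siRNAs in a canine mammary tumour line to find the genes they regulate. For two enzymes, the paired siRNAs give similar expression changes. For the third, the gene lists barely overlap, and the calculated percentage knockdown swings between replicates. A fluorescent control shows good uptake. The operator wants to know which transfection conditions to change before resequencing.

Check that the troublesome target is expressed in the control cells. Divide its RNA-seq value by the sum for all protein-coding genes, multiply by 1,000,000 and compare with TBP. A result under roughly 1 is suspect. Avoid percentile ranks, which flatter nearly silent genes.

Tumour lines can lack normally widespread chromatin enzymes. In human HepG2, for instance, NSD1 mRNA is about 1% of TBP or less, despite published knockout phenotypes. With no target present, each siRNA contributes its own off-target changes, and percentage knockdown becomes a ratio of background signals. Raising the dose tends to add artefacts.

Confirm in your own stock by RT-qPCR and western blot, using reagents that recognise the dog gene and protein, with expressing canine cells alongside. Examine raw Ct values and include a reaction without reverse transcriptase.

If the target is undetectable, set aside its gene lists, reassign the repeat libraries and study it in another line. If a correctly sized band disappears on knockdown, retain the arm and resolve the disagreement with further siRNAs or rescue.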